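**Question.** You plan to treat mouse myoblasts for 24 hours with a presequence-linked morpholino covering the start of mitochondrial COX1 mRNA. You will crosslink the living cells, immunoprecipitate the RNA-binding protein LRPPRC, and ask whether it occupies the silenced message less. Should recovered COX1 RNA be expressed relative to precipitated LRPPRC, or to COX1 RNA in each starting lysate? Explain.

**Model answer.** Complexes often fall apart during washing, but crosslinking addresses that.

The deeper issue is that a bound amount depends on the amount available. Obstructing a message's translation may alter its abundance, and a smaller pool yields less bound material even at unchanged occupancy.

In cultured human cells, a non-cleaving 5′ morpholino can rapidly and strongly lower COX1 mRNA. Should myoblasts do likewise, dividing by precipitated protein would suggest that LRPPRC had let go when there was simply less to hold. For mouse cells this is only a suspicion. Even in human cells the link to translation is uncertain, since ribosome inhibitors give conflicting results between labs.

Use the starting lysate, which also tests the suspicion. Measure its COX1 mRNA against a nuclear reference and several untargeted mitochondrial transcripts. Add a harvest at a few hours, and verify silencing by labeling new mitochondrial proteins under emetine. Divide the fold change in recovered RNA by the fold change in input, and infer reduced occupancy only if that ratio falls with comparable LRPPRC recovery.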